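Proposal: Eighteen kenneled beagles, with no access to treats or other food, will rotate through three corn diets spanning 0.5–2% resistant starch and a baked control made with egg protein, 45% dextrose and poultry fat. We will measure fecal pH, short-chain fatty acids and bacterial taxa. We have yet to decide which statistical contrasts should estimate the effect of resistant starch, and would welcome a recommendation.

Review: Stray dietary fiber would be the familiar concern, but your feeding restrictions exclude it. More important is that one arm alone receives a large amount of a substitute. Any contrast involving such an arm adds the substitute's effects to those of the missing ingredient.

This much dextrose can give dogs diarrhea, probably osmotic, with high fecal pH, low fatty acids and altered taxa. Pooling corn against control, or treating the control as dose zero, could then turn illness into an apparent starch benefit.

Published results are mixed, so begin by checking stool scores, dry matter, intake and weight for each diet. Next, run all six pairwise contrasts. Suspect the control if the corn diets resemble one another and all stand equally far from it. If it causes diarrhea, name that as the likely explanation and base your estimate on the tolerated diets, even if their fourfold range shows almost no change in total fatty acids or microbiota.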